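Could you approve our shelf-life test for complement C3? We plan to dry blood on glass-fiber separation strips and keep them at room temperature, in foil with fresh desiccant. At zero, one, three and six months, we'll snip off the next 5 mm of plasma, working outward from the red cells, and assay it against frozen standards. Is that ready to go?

Most people would ask about humidity, but your foil and desiccant cover that. My concern is that each date gets a different location, so variation in space will be read as change over time. Imaging in young minipigs has this trouble: the skull remodels, its opening exposes different cortex, and hidden label looks like lost expression.

Your snips likewise move across the specimen. The first 5 mm beyond the red cells can yield about twice as much protein as later sections, which decline gently. We don't know why, but perfectly stable C3 could appear to halve.

Prepare separate replicate strips for each date, and check your device's profile at baseline. Each time, discard the first 5 mm and extract 5 to 20 mm in one piece. Normalize strip-wide offsets to total protein, but examine raw values too, because normalization would conceal a general storage loss.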